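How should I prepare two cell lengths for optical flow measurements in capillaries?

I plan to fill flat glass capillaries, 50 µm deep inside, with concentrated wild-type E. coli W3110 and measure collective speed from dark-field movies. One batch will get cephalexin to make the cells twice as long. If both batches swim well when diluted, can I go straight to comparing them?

No. In practice, cephalexin can make wild-type cells much clumpier, and good swimming does not rule that out. Start both batches from W3110 Δflu, which lacks Antigen 43. It has been used successfully for this, though it is not a proven cure for the drug's effect.

Wash the batches alike, match them at your highest volume fraction, and watch under the microscope for persistent clusters over your whole recording time. Compare only dispersed samples at equal volume fraction. At your depth, the longer mutant cells give weaker collective motion, so keep that result when you see it.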